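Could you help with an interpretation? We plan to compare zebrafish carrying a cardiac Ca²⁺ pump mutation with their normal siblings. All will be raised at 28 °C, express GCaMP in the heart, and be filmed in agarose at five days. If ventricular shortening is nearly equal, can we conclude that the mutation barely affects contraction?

Not yet. Every fish develops with a reporter that engages the process under study, and such reporters can alter what unfolds. The dye thioflavin T, at customary doses, suppresses the clumping of dilute p53 protein that it is meant to reveal, possibly by binding the growing clumps.

Your reporter binds Ca²⁺ throughout heart development. In engineered phospholamban-mutant heart tissue, sustained GCaMP6f can partly treat the defect, probably through buffering, while slightly weakening controls. In fish this is only a suspicion, but it could make a harmful mutation look innocent.

Breed siblings of both genotypes with and without the transgene, and measure shortening in brightfield. Quote the mutation's effect from the sensor-free fish, and test the genotype-by-sensor interaction to learn whether GCaMP narrows the gap.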